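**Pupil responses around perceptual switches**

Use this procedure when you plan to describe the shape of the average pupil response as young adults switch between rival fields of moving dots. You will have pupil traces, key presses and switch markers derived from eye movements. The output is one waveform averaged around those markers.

1. Confirm that you need only shape. At least one nystagmus detector overcounts slow switchers and undercounts fast ones, so comparing rates requires plots against reports and replay in every group. This procedure compares no rates.
2. Check marker timing against key presses, because the lag shifts the waveform.
3. Keep one detector throughout, so that alignment stays consistent.
4. Average around the markers as usual. Pupil responses look very similar with eye-movement, key-press and physical-reversal markers, apart from a time shift, so proceed without rate calibration.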